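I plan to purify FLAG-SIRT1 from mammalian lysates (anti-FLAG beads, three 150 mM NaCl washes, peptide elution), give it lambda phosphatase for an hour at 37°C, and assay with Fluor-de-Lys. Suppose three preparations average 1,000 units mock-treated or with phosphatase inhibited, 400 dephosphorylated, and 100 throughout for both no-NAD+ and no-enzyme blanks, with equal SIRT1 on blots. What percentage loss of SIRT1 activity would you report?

I'd report about a 67% loss of SIRT1 activity. Taking off the 100-unit background leaves 900 for the controls and 300 after dephosphorylation, so one third remains. Using the raw readings would give 60%, which understates it.

Is all of that signal SIRT1, though? Washes at 150 mM salt are mild, and class I or II deacetylases carried over from the lysate could act on the Fluor-de-Lys peptide. But those are zinc enzymes that work without NAD+, so they would lift the no-NAD+ blank above the no-enzyme blank. Both sit at 100 in every condition, so they contribute nothing measurable. The activity is NAD+-dependent, as it should be for purified SIRT1.

The hour at 37°C doesn't explain the drop, since the mock sample had it too. Inhibited phosphatase leaves activity intact, which ties the effect to phosphate removal, and the blots show you haven't lost protein. So I'd write that dephosphorylation reduced SIRT1 activity on this substrate by about 67%, and give the spread across your three preparations.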